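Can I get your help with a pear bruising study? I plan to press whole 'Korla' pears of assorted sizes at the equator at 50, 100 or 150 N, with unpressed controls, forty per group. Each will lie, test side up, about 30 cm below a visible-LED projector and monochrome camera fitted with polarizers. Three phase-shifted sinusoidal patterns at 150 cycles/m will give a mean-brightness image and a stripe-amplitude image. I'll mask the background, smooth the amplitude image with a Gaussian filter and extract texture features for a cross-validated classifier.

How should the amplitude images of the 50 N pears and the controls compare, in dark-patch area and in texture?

I'll start with the press. At 50 N I'd expect a small region of ruptured cells, reduced scattering and therefore lower stripe amplitude, probably with modest contrast.

But the pear's surface also shapes the illumination. Amplitude is proportional to the light arriving locally, and where the surface tilts by 45 to 60 degrees, that falls by roughly 30 to 50%. I'd expect that to rival or exceed a mild bruise. Assorted sizes and irregular shoulders move this shading between fruit, while also changing stripe spacing and focus, so it won't be a constant offset.

Does anything remove it? Three-phase demodulation removes steady background light but keeps multiplicative shading. Crossed polarizers suppress glare without evening out illumination. Masking removes the background but leaves the dim rim. Gaussian smoothing softens lenticels and noise, along with small bruise edges, while preserving broad shading. Having the test side up helps by placing the bruise in the best-lit region, but features from the whole fruit still include the dark margins.

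So I'd expect both groups to show substantial dark regions, with overlapping dark-patch areas and texture strongly influenced by shape. The 50 N pears may add a faint central patch, but the controls won't be uniformly bright. I'd divide the amplitude image by the mean-brightness image before smoothing, which cancels most of the shared shading, then trim the steep rim and balance sizes across groups. In that ratio image, controls should look much flatter, and a bruise should stand out better as a local dark patch.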